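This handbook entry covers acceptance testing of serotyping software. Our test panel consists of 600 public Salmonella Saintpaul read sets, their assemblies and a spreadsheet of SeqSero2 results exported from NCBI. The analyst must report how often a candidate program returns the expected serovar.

Regenerate the SeqSero2 results here before scoring anything.

1. Retype the whole panel, because exported calls may not reproduce. Allow for several percent changing, but count them, as evidence is limited.
2. Report concordance with both sets, since changed labels can explain most apparent failures.
3. Group conflicts by antigen, because they often share one direction.
4. Build that antigen's gene tree with confirmed references, and cluster the genomes. Relabel where both support our call.
5. Never break ties with SISTR's core genome MLST label, which can give antigenically different neighbours the same name.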